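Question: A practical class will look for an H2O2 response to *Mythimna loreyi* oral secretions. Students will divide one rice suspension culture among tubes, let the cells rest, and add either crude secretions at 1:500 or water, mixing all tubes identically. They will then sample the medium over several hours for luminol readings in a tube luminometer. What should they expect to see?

Model answer: Handling can itself provoke peroxide release, but the water controls are handled identically, so it would not explain a difference.

More relevant is the entry of an untreated biological fluid into a detection reaction. Components of such fluids can reduce the signal, producing a false negative whenever too little remains to distinguish from background. This happens with rice leaf strips, whose burst can be completely hidden because these secretions suppress luminol even at 1:500. Strips therefore call for secretions dialyzed at 3.5 kDa and applied at about 1:100.

This class, however, is using suspension cells, which are known to give a measurable burst with this insect's crude secretions at this dilution. The students need only see a response, and should expect more light from treated cultures than from water controls. They can go ahead with crude secretions at 1:500 as planned.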